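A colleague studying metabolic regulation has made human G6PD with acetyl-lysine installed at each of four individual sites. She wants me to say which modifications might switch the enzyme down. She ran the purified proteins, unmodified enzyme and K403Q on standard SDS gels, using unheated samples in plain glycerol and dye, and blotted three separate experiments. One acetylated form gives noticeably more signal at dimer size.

Active G6PD largely dissociates on a gel run this way, to about seven parts monomer in ten. A dimer that persists and travels slowly can reflect lost structural NADP+ binding, as with the acetylation mimic K403Q. If I called her stronger band activating stabilization, I might reverse the biology.

I need to know which dimer band grew. I will quantify upper, middle and lower dimer and monomer in separate boxes, remove background, and normalize each to the four-box total. Provided the incubations matched, I can compare fractions with unmodified enzyme by one-way ANOVA and Dunnett's test. Sites that raise upper dimer at the expense of monomer become candidate inhibitory sites. An unchanged lane does not rule out inhibition.

This signature has had mixed results in other hands, and real acetylation need not behave like a mimic. I will ask her to test activity, look for tetramer loss by size exclusion, and confirm that fully denatured samples migrate alike before we propose a mechanism.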